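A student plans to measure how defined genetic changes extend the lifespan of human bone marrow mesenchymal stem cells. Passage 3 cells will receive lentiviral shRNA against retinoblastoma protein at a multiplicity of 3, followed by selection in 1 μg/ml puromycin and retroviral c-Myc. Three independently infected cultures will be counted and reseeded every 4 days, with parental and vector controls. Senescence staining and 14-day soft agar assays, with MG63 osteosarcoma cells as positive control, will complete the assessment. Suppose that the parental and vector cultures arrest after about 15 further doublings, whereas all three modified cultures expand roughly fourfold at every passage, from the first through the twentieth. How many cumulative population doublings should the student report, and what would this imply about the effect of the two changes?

Population doublings at each passage are calculated as log₂(cells harvested ÷ cells seeded), and these values are summed across passages. A fourfold expansion is two doublings, which over four days gives a net doubling time of about 48 hours. Mesenchymal stem cells normally stop dividing as p16 and p21 accumulate and keep retinoblastoma protein in its growth-suppressing state. Knocking down that protein weakens the brake, while c-Myc drives cell cycle entry and can promote telomerase expression.

Twenty passages at two doublings each give about 40 cumulative population doublings over 80 days, counted from the start of the assay and excluding earlier growth. The student should calculate each culture's total from its actual counts and report the mean and spread of the three.

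The controls stopped at about 15 doublings, so the two changes together extended replicative lifespan by at least 25 doublings or so. This is a lower bound because the modified cells were still growing at an undiminished rate. Arrest of the vector controls shows that infection and selection do not explain the extension, and agreement among three independent cultures with no lag argues against a rare spontaneous escape.

The result is consistent with bypass of senescence, which should appear as much less senescence staining than in the arrested controls. It describes the combination, without apportioning the effect between the two changes. Calling the cells immortal would require longer culture, and the soft agar assay will show whether they have also gained anchorage-independent growth.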